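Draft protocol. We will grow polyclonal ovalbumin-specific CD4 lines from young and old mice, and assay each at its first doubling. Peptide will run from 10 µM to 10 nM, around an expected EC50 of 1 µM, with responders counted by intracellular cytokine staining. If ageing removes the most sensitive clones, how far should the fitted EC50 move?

Comments. Unequal expansion is the usual objection, but assaying at first doubling answers it.

However, one number will summarise many unlike cells, and a change in a few is swamped by the unchanged remainder. Similarly, a drug that releases carbon monoxide can work without measurably raising tissue levels, probably because the natural pool hides the addition.

Here ordinary clones are that pool. If the sensitive ones are rare, expect little movement even if ageing removes them all. EC50 follows the majority, while a high-avidity minority forms a low-dose tail. Whether staining can resolve one in mouse lines needs a pilot.

1. Titrate to about 10 pM, with several unstimulated samples.
2. Collect enough events to detect a few percent of maximum.
3. Compare the lowest doses giving twice background.
4. Confirm that any tail survives scaling each curve to its top response.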